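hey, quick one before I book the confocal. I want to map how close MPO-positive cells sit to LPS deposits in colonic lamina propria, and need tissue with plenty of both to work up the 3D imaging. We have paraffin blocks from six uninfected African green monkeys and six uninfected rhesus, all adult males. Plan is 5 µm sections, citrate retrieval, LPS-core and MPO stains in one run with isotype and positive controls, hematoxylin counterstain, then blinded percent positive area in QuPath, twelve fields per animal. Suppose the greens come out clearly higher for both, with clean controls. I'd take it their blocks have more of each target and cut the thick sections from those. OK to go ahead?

The comparison crosses species, so the first question is whether equal amounts of target would stain equally. Most MPO antibodies are raised against the human protein and could bind the two monkey versions differently. However, MPO is well conserved, these species are close relatives, and neutrophil granules contain so much that a modest affinity difference is unlikely to hide many cells. An LPS-core antibody recognizes only some bacterial core structures, so different gut flora could also shift the signal. That would matter for a claim about total microbial translocation, but working up the imaging only requires plenty of LPS that this antibody can detect.

Colon can also produce misleading color through pigmented macrophages, endogenous peroxidase, or detection reagents binding monkey immunoglobulin. Any of these could differ between species and raise both readouts together. All should appear in isotype sections from the same blocks, though, and those are stipulated to be clean.

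Differences in fixation or block age might preserve epitopes better in the greens. Since the thick sections will come from those very blocks, that advantage would carry over. Healthy colon may contain little of either target, and luminal bacteria can inflate LPS area, but both would be apparent while choosing and scoring lamina propria fields. Antibody penetration and autofluorescence in thick sections belong to the planned workup and give no reason to prefer rhesus.

Go ahead as planned and cut the thick sections from the greens if they come out clearly higher. Their blocks very likely hold more of each target as detected by these antibodies, and the risk of that result pointing to the wrong tissue for the confocal work is low.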